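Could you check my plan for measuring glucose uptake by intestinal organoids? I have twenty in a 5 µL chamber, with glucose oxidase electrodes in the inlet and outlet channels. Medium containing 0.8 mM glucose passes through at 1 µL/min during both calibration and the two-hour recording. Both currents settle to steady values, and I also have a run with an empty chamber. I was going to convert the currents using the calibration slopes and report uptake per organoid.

Convert each steady, background-subtracted current with that electrode's own slope, as you planned, and take the inlet concentration minus the outlet concentration.

These sensors respond to hydrogen peroxide made by their enzyme, and direct conversion can fail when a few microliters stand still and peroxide accumulates. Your medium moves throughout the recording, replacing a chamber volume every five minutes, and you calibrated at the same rate. Peroxide is carried away, so there is no need to model its buildup.

Subtract the inlet-to-outlet difference in your empty chamber from the difference with organoids. This accounts for what the device itself contributes, including glucose consumed by the upstream sensor. Then calculate uptake per organoid as Q·ΔC/N, where Q is the flow rate, ΔC is the corrected difference, and N is twenty. With Q in µL/min and ΔC in mM, the answer is in nmol/min.

Use only the settled portions of the traces, and recalibrate afterward to check drift. Report the inlet concentration with your rate, and treat separately loaded chambers as your replicates.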